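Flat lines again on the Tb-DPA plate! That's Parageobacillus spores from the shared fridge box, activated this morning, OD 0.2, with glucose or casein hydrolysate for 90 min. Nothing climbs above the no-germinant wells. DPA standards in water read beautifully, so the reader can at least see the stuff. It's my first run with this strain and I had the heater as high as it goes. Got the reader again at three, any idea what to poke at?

My first suspect is temperature. Many readers stop at 37 to 45 °C, and Parageobacillus generally wants 55 to 65 °C, so check what that maximum really is. For three o'clock, germinate in capped tubes in a 60 °C block and use the reader just for endpoints.

1. Start the tubes by half past one if you can, with buffer alone, 100 mM glucose and casein hydrolysate. Sample at 0, 30 and 90 minutes, cool, spin and add terbium to the supernatant at about 50 µM. A rise here points to the original plate conditions.

2. Check the stock, since shared spores may have germinated in storage or leaked during activation. They should be phase-bright, and high starting fluorescence would suggest free DPA. Wash twice after activation, and get another batch if most are dark. Autoclave an aliquot for total DPA if there's time, as boiling may not empty thermophile spores.

3. Spike DPA into your actual buffer and each germinant. Standards in water won't reveal interference from phosphate or EDTA, and casein hydrolysate can bring its own phosphate. If the spike reads low, switch to 25 to 50 mM HEPES at pH 7.4 and dilute the hydrolysate samples before reading.

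4. Ask whether the stock was purified with ethanol. That already activates these spores, and boiling afterwards can nearly abolish their glucose response. This strain may also need different activation or germinants. In today's tubes, compare unheated spores with ones given 15 to 30 minutes at 100 °C, and include rich broth as a positive control, scored by microscopy. If only the unheated spores respond to glucose, skip heating this stock.

The quickest check is to put a drop from this morning's wells under phase contrast now, beside the untreated stock. Bright spores in both mean germination never started, dark spores only with germinant mean the assay missed it, and dark spores everywhere mean a bad stock.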